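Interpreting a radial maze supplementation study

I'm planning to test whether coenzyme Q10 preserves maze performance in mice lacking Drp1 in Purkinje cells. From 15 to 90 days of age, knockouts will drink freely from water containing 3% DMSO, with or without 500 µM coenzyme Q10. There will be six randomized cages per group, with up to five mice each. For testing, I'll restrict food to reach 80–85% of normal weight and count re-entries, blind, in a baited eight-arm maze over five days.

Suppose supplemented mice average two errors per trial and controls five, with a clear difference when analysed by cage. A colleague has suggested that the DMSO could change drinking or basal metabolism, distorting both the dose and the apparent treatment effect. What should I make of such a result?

For DMSO to create a difference between the groups, it would have to act differently in them. Both drink the same 3% solution over the same ages, so any effect it has on thirst or basal metabolism is present in the controls too. The remaining route would be for coenzyme Q10 to change drinking so much that the groups swallowed very different amounts of solvent, enough to more than halve the error count. There is little reason to expect that from a nearly tasteless compound at this concentration.

DMSO could affect how much both groups drink, and therefore the dose received. At 500 µM, the water contains about 0.43 mg of coenzyme Q10 per mL, so an adult drinking roughly 3–5 mL a day would get a nominal 1–2 mg. A shift in intake would change that estimate, but it would not invent a benefit. It would only mean that the benefit occurred at a somewhat higher or lower dose.

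The rest of the design supports the comparison. Restricting both groups to the same percentage of normal weight helps to equalize their motivation for food, blind scoring keeps expectations out of the counts, and analysing six randomized cages per group correctly treats mice sharing a bottle as one unit.

I would therefore take the result at face value. Coenzyme Q10 supplementation improved radial maze performance in these knockouts relative to vehicle, reducing re-entries from five to two per trial, or by about 60%. That supports your hypothesis, and the shared DMSO is no reason to discount it.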